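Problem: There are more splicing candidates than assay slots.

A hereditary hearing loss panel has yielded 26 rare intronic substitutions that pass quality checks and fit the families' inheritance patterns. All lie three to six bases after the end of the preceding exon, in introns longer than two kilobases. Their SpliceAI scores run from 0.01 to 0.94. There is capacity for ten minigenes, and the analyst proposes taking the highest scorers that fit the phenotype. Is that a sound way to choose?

Check: Look at where the variants sit. Ranking by SpliceAI becomes a problem when candidates lie near the acceptor end of an intron, roughly its last 100 nucleotides. There, a change that disrupts a branchpoint can score as low as zero. Such lists need separate selection by branchpoint overlap, along with a search for new acceptor dinucleotides between the branchpoint and the natural acceptor.

These 26 substitutions are all within donor sites, about two kilobases or more from the acceptor of their intron. None falls in the region where that problem arises, so branchpoint annotation would add nothing. Weakening of a natural donor is a defect that general predictors handle comparatively well.

Action: Go ahead with the analyst's plan. Order the variants by SpliceAI, inspect the predicted donor loss and any nearby donor gain, and choose ten using phenotype fit and segregation. Run each beside its reference construct, with primers that can reveal exon skipping, cryptic donor use and intron retention. Weigh any abnormal product with the clinical evidence before classifying the variant.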